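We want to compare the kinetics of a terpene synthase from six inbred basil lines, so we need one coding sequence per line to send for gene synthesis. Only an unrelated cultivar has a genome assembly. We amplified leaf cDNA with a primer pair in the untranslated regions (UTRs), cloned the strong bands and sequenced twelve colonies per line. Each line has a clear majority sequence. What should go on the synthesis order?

The order depends on what a clone count measures. Suppose a line has two copies of the first exon, each spliced onto shared downstream exons. Even when homozygous, it can make two coding sequences, A and B, in proportions p and 1−p.

Their 5′ UTRs may differ in length or primer match. If the PCR favors A by an overall factor R, its expected share of clones is

f = pR / (pR + 1 − p).

For illustration, a 1.1-fold advantage per cycle gives R ≈ 17 after 30 cycles, so a fifth of the transcripts would supply about four fifths of the clones. More colonies only estimate f more precisely, and repeating the PCR repeats R. To expose the bias you must change R, which means changing the forward primer. The procedure follows from this.

1. Search the reference for extra first exons, including many kilobases upstream. Copies identical there may differ in your lines.
2. Amplify every line with at least two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream. Pair each separately with the same 3′ UTR primer.
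3. Keep tissues separate, clone all product sizes and start with twelve clones per reaction. Detecting a form with 95% probability takes ln(0.05)/ln(1−f) clones, or 29 at f = 0.1.
4. Tally each reaction separately, grouping by coding and UTR sequence together. Look for singletons among the other primer's clones.
5. Accept one sequence if both primers support it and nothing but splice variants recurs beside it. Otherwise, sequence the genomic locus with its upstream region and assign each transcript to a copy or allele.

Order every confirmed coding form. If you need p itself, use 5′ RACE from a shared exon, which avoids the gene-specific forward primer. How often majorities reverse is unknown, and two agreeing primers can still miss a divergent copy.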